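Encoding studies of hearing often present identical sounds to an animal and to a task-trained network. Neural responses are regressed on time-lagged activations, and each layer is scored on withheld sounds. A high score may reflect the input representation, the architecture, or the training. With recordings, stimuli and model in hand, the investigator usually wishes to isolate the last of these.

The appropriate reference is the same architecture at its default initialization. Generate several instances from different seeds, with fixed preprocessing unchanged and no learned weights or normalization statistics. The benefit of training is the trained score minus their mean score.

Permuting the trained weights is an unreliable substitute. Although it preserves their distribution, it can discard stimulus information that a new network would transmit, lowering the reference and inflating the benefit. Saturation is the suspected mechanism. Evidence across architectures is sparse, but scoring both controls reveals the penalty in any given case.

Validate the reference by regressing responses on the network's own input, with identical lags. Early untrained layers should perform about as well, and a large deficit calls for inspection for saturated or silent units.

Also report the best spectrogram baseline, selected on validation data from candidates that include a cochleagram and a log-mel spectrogram. An untrained waveform network may legitimately trail this baseline. Such networks tend to show much larger training benefits, probably because they must learn something like a spectrogram.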